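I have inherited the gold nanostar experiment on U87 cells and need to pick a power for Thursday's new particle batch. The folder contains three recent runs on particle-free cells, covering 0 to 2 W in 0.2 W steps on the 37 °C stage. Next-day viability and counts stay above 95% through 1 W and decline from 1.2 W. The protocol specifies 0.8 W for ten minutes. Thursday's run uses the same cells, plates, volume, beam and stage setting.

The natural choice is to keep the written power. Is there any reason not to? I would distrust it if it came from room-temperature work, because moving to 37 °C can shrink tolerance severalfold even when the medium barely warms. Then I would search again from a tenth of it. But these runs measured survival at 37 °C under Thursday's conditions, and 0.8 W sits below the decline. I will use it, check the new batch for toxicity without light, and run the usual untreated, laser-only, particle-only and combined wells.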